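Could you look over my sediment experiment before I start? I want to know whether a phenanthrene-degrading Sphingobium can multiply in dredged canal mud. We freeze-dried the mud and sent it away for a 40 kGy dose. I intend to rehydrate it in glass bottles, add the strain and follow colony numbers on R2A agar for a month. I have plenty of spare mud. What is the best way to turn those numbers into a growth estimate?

Start by rehydrating some of that spare mud without your strain. Even a large dose can leave resistant cells alive in dry material, and they can then feed on the killed biomass. On R2A, their increase would look like success for your Sphingobium.

Incubate the wet mud and plate it repeatedly, keeping plates for at least seven days. One clean plating at the start can miss rare survivors. If colonies appear, autoclave all the bottles of moist mud shortly before inoculation and test again. Treat them identically, because heating changes the chemistry.

During the experiment, keep replicate uninoculated bottles under matching conditions and plate them on every sampling day, right to the end. Record your detection limit. Also spread samples on mineral agar with phenanthrene as the carbon source, checking that control mud yields nothing there, or identify each colony type by strain-specific PCR.

Your estimate of net doublings is log2 of the final confirmed count divided by the day-zero recovered count, taking the ratio first and expressing both per gram of dry mud. An unchecked total gives only an upper bound.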